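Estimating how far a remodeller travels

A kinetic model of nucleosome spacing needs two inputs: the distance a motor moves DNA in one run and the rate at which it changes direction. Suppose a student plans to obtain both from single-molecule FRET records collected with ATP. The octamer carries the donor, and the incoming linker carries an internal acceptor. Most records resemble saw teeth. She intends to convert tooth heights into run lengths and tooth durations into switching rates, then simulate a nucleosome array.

Such records arise whenever the dyes approach and separate, whatever moves them. Enzyme binding alone can produce roughly half the rise seen with ATP, and resets just as often. Moreover, an incoming dye has to enter the wrapped core, where it may hinder movement until the DNA slips back. A simulation fitted to those teeth could describe failed attempts that unlabelled chromatin never makes.

The most important preliminary is therefore a native-gel sliding assay. Remodel the exact entry-labelled construct, an unlabelled version and an exit-labelled version with identical linkers and conditions. Compare where the products run and calculate:

Fraction shifted = product intensity / total nucleosome intensity.

Next, collect traces without enzyme, with enzyme alone, with enzyme plus a non-hydrolysable ATP analogue, and with enzyme plus ATP. Discard blinking and bleaching events, and compare peak heights and reset frequencies within a single octamer labelling class. Only what exceeds the controls can be assigned to hydrolysis. Then inspect each tooth. Repeated sharp returns to baseline suggest slippage more than onward travel.

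If the entry label reduces sliding, neither model input should come from these teeth. The defensible conclusion is that DNA is drawn inward, with resets that may be dye-induced abortive attempts. Where controls are unavailable, name both label interference and binding as unresolved. Obtain productive steps from an exit-side dye instead, retaining a long entry linker, since a short one may allow no more than a binding response.

A useful further test is whether another dye or attachment alters gel sliding and resets together. Placing the dye farther out is insufficient, because a similar but delayed peak is expected under both obstruction and continued translocation.

Check each substrate, since findings differ between laboratories. Support for obstruction is limited to one enzyme and label site, and steric hindrance remains a hypothesis. With normal sliding and ATP-dependent resets, reversal and travel past the donor are both legitimate candidates for modelling.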